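Assays on paper and on dissolved sugar chains are meant to reveal which substrate an enzyme prefers. Paper can look unfairly poor, probably because the enzyme sticks to its fibres, and abundant albumin narrows the gap. In general, a comparison misleads when a surface takes more from one side than the other.

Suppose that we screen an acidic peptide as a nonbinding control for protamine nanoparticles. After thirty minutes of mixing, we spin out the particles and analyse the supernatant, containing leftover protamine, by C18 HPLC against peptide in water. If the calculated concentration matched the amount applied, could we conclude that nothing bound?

Again two unlike preparations are compared, and a surface may withhold more from one. The peptide corresponds to the enzyme, and the HPLC system to the paper. Protamine improves recovery as albumin does, though possibly by ion pairing, so albumin is no assured substitute. Standards lacking protamine may read low, making supernatants read high. A 10% loss from standards alone would completely hide 10% binding.

Acidic peptide can remain in the instrument and emerge with the next injection, even after a stronger gradient. Before declaring it a nonbinder, add the same protamine concentration, initially 75 µg/mL, to all standards and separated supernatants. Confirm that they stay clear and that the two peaks separate. Then follow the highest spiked standard with a protamine-only blank, which should be practically free of peptide.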